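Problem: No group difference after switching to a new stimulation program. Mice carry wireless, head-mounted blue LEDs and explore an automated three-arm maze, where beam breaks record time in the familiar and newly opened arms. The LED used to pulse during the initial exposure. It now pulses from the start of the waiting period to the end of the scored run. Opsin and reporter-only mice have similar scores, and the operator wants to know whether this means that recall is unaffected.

Test the reporter-only mice against 50%, using only sessions on the new program. Calculate each score as 100 × novel time/(novel time + familiar time), and inspect the confidence interval of the group mean. If both groups sit at chance, record an assay failure. Recall could be either impaired or intact.

Comparing the groups alone assumes that controls kept their old preference. However, light spanning the wait and scored run can remove that preference without an opsin, even if it was harmless during initial exposure. Distraction by visible flashes is suspected. The evidence is scant, so confirm the effect with your own devices.

Mask the LED and familiarise mice with flashing outside the maze, although neither fix is established. Then run separate opsin-free groups wearing the device with the LED off, on the old program, and on the new program.

Resume only when the new program gives clearly above-chance preference. Recalculate group size from that condition as 16 × SD²/D², where D is its margin above 50 times the fractional loss expected. If preference does not return, consider novel-object recognition, which tests a somewhat different kind of memory.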